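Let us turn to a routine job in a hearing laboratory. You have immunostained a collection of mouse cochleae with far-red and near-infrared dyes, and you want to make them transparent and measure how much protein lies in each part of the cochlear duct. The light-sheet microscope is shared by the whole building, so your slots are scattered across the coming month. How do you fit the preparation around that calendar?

Clear a batch for each slot and image it within a week, or else use ethyl cinnamate, which leaves more pigment but keeps for several weeks. Either way, skip the rocker, which can damage the organ of Corti.

Why not park everything in dibenzyl ether? Because the tissue changes even while your dyes endure. Give it more than a week or two, and the stria vascularis lights up unaided at 647 and above all 790 nanometres, sometimes brighter than your label. That window is rough, so verify it with no-primary controls.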